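Two identical RNA sequences match even in their unpaired loops. That can trip up a folding model trained on diverged relatives, probably because it takes matching as evidence of pairing. It calls more base pairs without finding more true ones. What I take from this is that a predictor treats new cases as though they came from its original population.

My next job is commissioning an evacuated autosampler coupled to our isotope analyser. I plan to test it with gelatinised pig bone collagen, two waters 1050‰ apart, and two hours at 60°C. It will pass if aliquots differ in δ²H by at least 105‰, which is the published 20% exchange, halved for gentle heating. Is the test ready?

My pass mark is the predictor here, and its original population is mostly offline measurements, where re-adsorbed water may exaggerate exchange. Online samples fall outside that population, as identical RNAs fall outside the model's. Halving is only a guess about heating, and ignores the change of technique. I could reject a working instrument.

Under these online conditions, bone collagen can exchange only about 6% of its hydrogen, roughly 5–10%, giving about 60–65‰. Findings elsewhere are mixed, so I'll measure our fraction on replicate pairs before fixing any limit. I'll drop the 105‰ rule and judge the instrument on keratin, caffeine and sealed water standards, aiming for 2.5‰ precision. Near-zero exchange will send me to the vapour supply, and well above 11% to residual moisture or contamination.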